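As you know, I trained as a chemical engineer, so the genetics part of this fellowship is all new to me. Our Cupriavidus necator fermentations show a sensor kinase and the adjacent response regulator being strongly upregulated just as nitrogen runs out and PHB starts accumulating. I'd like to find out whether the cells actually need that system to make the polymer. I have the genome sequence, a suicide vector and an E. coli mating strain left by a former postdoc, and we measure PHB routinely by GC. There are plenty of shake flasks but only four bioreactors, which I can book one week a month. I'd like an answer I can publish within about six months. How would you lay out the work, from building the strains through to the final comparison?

Spend months one and two making three unmarked, in-frame deletions: kinase, regulator and both together. The double answers your question, because either protein left alone may signal inappropriately and lower PHB, even if the system is dispensable. Restoring the missing gene would reverse that too.

Check that your vector carries sacB, insert joined 700 bp flanks, mate it in, select integrants, then select vector loss on sucrose. Confirm by PCR and sequencing.

In month three, restore each mutant's missing genes on a pBBR1 plasmid with the native promoter. Compare all strains in triplicate flasks, including empty-vector controls.

Use months four to six for three reactor runs, each with wild type, the double, the restored double and the more affected single, rotating vessels and giving unrestored strains empty vector. Measure ammonium, PHB and non-PHB biomass, aligning curves to nitrogen exhaustion so slow growth isn't mistaken for poor production.

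If the double makes less and restoring both genes rescues it, normal production needs the system. If its confidence interval excludes a meaningful drop, the system is dispensable under these conditions, whatever the singles show.

Before cloning, BLAST the pair. If it is NtrBC, the general nitrogen regulator, induction is expected and any PHB effect may be indirect.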